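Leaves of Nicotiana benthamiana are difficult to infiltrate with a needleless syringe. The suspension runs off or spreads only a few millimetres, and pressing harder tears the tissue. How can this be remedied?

The likeliest cause is closed stomata, since these are how the liquid gets in. Water the plants a few hours beforehand, keep them in the light, and infiltrate between mid-morning and early afternoon. For a quick test, mist one plant and cover it with a clear bag for 30 to 60 minutes. If it then fills easily, treat the rest likewise.

If it does not, check the following:

- The leaves may be the wrong age. Use plants four to five weeks old, before flowering, and choose flat, nearly fully expanded leaves, usually the third to fifth from the top.
- The seal may be poor, especially if liquid escapes sideways. Hold a 1 ml syringe squarely against the underside, between veins, support the other side with a gloved fingertip, and press the plunger slowly.
- The plants may have been grown too hard. If the whole batch has small, thick leaves, raise the next at 22 to 25 °C with moderate light, about 60% humidity and steady watering.

For stubborn leaves, nick the lower epidermis with a fine needle and place the syringe over the nick. Do the same for controls, and wear eye protection against spray. For whole plants, you can fall back on vacuum infiltration for one to two minutes with about 0.01% Silwet L-77.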